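Electrophysiologists identify proton channels partly by the voltage at which the current changes direction. In small, fragile immune cells from tumours, the currents are so slight that electrical leak drags this voltage toward zero. Insisting on the textbook value would probably disqualify many valid recordings.

Fisheries analysts divide a vessel's track into trips wherever it reports a position inside a port. Transmitters sometimes go quiet near shore, however, so real visits go uncounted and separate trips merge into one long voyage.

Both tests demand a hallmark that some true cases never display. Keep this in mind when assigning phosphorylation sites.

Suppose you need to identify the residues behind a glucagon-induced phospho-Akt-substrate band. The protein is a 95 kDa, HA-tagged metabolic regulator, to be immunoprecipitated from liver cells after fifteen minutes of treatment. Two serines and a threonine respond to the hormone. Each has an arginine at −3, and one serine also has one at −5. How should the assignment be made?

The −5 arginine is the tempting hallmark, like the ideal voltage or the in-port report. Requiring it would credit one serine with a signal that may come from three residues, much as several trips get logged as one. Nothing is faint or missing in the measurement here, though. The antibody is simply more tolerant than its label, so the remedy lies in the mutants.

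Phospho-Akt-substrate antibodies can detect PKA-type sites without that arginine. Expect the band to outlast a single substitution.

1. Keep all three residues as candidates, and make single, double and triple alanine mutants.
2. Blot them alongside wild type, with and without glucagon, and normalise to recovered HA protein.
3. Find a combination that reduces induction to background, and check that it remains functional.
4. Restore sites individually to establish which are detected.
5. Confirm each on endogenous protein with a site-specific antibody validated against its mutant.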